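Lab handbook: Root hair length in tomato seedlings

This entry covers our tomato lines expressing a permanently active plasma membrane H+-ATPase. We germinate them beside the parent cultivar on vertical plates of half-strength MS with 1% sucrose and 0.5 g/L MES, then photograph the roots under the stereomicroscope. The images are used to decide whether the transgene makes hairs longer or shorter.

1. Pour 10 mM MES plates alongside the usual ones. Activated pumps can acidify our usual medium, about 2.5 mM MES, enough to shorten hairs and reverse the ranking of lines.
2. Per litre, dissolve 2.165 g MES-free MS salts, 10 g sucrose and 1.95 g anhydrous MES. Adjust to pH 5.7 with KOH, add 8 g agar and autoclave. Consider matching potassium between media, because activated lines can be sensitive to it.
3. Grow every line on both media and image at one age, so that age cannot mimic a buffer effect.
4. Measure several hundred hairs per group, using seedlings or plates as replicates because neighbouring hairs are not independent.
5. Calculate transgenic minus parent length on each medium and test the genotype-by-buffer interaction. A deficit that vanishes or reverses at 10 mM implicates medium acidification.
6. Check that the stronger plates hold their pH near roots and that the parent grows normally. This working concentration comes from Arabidopsis and may need adjusting for tomato.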